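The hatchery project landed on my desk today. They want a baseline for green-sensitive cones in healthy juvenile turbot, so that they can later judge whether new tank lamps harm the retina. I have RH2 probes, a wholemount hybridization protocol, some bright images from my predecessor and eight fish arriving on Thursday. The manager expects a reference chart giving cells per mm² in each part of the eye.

My first impulse is to count the glowing cells. But hybridization is rough on tissue and may strip off photoreceptors, so my healthy baseline could already contain the sort of damage they hope to detect. Extra counting sites or a shrinkage adjustment would not put those cells back. I need the numbers to come from retinas that never enter the protocol.

I will mark orientation on both eyes of each fish, hybridize one and simply fix the other.

The hybridized eye tells me which cones contain RH2. I will compare brightfield with fluorescence in every region and record the positive fraction wherever the mosaic is intact. I cannot borrow that answer from another species or lighting regime.

The other retina goes on the slide with photoreceptors up. I will run the optical fractionator over roughly 200 systematic random sites, keeping singles and double-cone pairs in separate tallies. I want a coefficient of error under 0.1 and finer sampling near peaks.

Density is count over frame area in mm². With one RH2 member in essentially every pair, pair density is my answer. If only some pairs label, I could multiply by the mean positive members per intact pair in the corresponding region, but I must flag that as untested. It assumes that the eyes mirror each other and that dark cells really are negative.

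Next I will apply Gaussian smoothing matched to my grid spacing and read off the peaks. Wherever the mosaic is square, I should find about two pairs per single.

Detachment is a likely explanation rather than a proven one, and I have no correction factor to borrow. I will therefore calculate labelled over morphological density by region and view any dips in brightfield. For a fully expressing cone type, a ratio under one points to loss or poor labelling, although shrinkage could conceal both.

Should RH2 mark only a local subset of lookalike cones, I will have to map the label in several fish and call the densities probably low. Very scarce cells would get a dot plot.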